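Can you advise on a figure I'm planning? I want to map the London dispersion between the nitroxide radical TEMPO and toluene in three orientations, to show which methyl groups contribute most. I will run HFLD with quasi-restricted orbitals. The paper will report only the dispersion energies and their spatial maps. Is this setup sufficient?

Yes, it is. The choice of reference matters when you report a total open-shell interaction energy. There, the Hartree–Fock term should come from an unrestricted calculation by default, checked for spin contamination and against CCSD(T).

Your figure uses dispersion alone, so the reference energy never enters it. Dispersion requires a restricted determinant anyway, and barely changes with the reference. Use identical settings for the three orientations, extract the dispersion between the two fragments, and label it as dispersion. Go ahead with your quasi-restricted orbitals.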